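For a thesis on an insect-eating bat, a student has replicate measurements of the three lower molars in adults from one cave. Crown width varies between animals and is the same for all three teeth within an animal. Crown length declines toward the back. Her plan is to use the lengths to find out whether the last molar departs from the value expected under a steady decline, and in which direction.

A steady decline means that M3 − M2 equals M2 − M1. Subtracting one step from the other and scaling by the first tooth gives the departure from the inhibitory cascade:

D = (M3 − 2M2 + M1)/M1

With lengths, this is (L3 − 2L2 + L1)/L1. With rectangular crown areas, it is (L3W3 − 2L2W2 + L1W1)/(L1W1).

Each length in the area formula is weighted by its own tooth's width. Where those weights differ, as with a wide second molar and a slender third, the two formulas can take opposite signs. Since neither has a settled claim to be better, both would then have to be reported.

In these bats, each animal has just one width, W. Its area deviation is therefore W(L3 − 2L2 + L1)/(WL1), which is exactly its length deviation. Differences in width between bats do not matter, because the cancellation happens within each individual before any averaging.

Her plan is sound. She should calculate D from each bat's lengths and resample bats to obtain a 95% interval for the mean. An interval wholly above zero indicates a larger third molar than predicted, one wholly below indicates a smaller one, and one spanning zero leaves the direction unresolved.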